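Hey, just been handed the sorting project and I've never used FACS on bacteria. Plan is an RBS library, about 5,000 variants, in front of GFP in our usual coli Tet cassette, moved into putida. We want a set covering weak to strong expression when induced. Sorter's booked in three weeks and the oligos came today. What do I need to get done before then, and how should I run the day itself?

Start cloning now, and check the backbone first: ColE1 and p15A won't replicate in putida, so you need something like pBBR1 or RK2 with kanamycin selection and tetR on board. Also ask the facility about bacterial approval, nozzle size and a short trial run.

Put your existing cassette into putida this week, because a Tet cassette that is tight in E. coli can be almost fully on there without aTc. This varies between designs and labs, so test it in your library backbone with zero and full aTc, against empty vector, and titrate only if they differ. If it's always on, you can still sort by strength, but if the final set needs an off state, move to a Tet design validated in putida before building the library.

In week one, build the library in E. coli, aiming for at least 50,000 colonies, and sequence 10 to 20. In week two, electroporate the pooled plasmid into sucrose-washed putida, aiming for the same coverage, and freeze aliquots. Keep it uninduced so strong variants aren't lost, and keep outgrowth short, which is your main protection if the cassette is always on. In week three, rehearse on a cytometer to confirm that you can see the cells and that the library spans a useful range.

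The night before, start a culture at 30 °C from a whole aliquot. In the morning, dilute to OD 0.05, grow for about two hours and induce with saturating aTc for your rehearsed time, typically three to four hours. Dilute into filtered PBS at a few million cells per mL, strain and keep cool. Bring GFP-free putida to set the negative gate, plus uninduced library, the induced original cassette and a buffer blank.

At the sorter, use log scales, trigger on side scatter and set the threshold against the blank. Gate tightly on scatter to exclude clumps, and run a few thousand events per second in purity mode. Set six to eight bins across log GFP and collect up to 50,000 to 100,000 cells each into LB, accepting fewer at the extremes. Rerun a little of one bin to check purity, and save the data and unsorted library.

Recover for an hour or two, plate on selection and freeze the rest. Retest about 12 colonies per bin with and without aTc, then sequence your keepers across the cassette, since dim clones are often just broken. If the library is late, a few hundred colonies screened in a plate reader will often give a decent range.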